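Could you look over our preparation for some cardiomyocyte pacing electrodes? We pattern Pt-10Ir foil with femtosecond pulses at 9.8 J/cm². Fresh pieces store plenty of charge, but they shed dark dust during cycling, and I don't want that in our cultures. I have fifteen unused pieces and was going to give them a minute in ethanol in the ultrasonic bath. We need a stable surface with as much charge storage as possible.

Clean them with a CO₂-snow jet instead. At your fluence, that minute in the bath can break 5–10 µm pieces off the pillars themselves. Charge storage and capacitance drop, although the foil still looks well textured. Snow gives similar stability and usually costs less performance, though it too removes fragments, up to 2–4 µm.

Start with a spare foil. Photograph recognizable spots by SEM at about 1,000×, 5,000× and 20,000×, secure it, and spray at roughly 30° to the stage. Return to those exact spots and measure anything missing. This pairing matters most, because a final image cannot show what used to be there. Adjust distance and duration until you have the mildest spray that lifts the dust.

Then run at least three sprayed and three uncleaned foils through 45 cycles in phosphate-buffered saline, at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl. The sprayed surfaces should change much less. Among stable preparations, favor the highest ∫|I|dt per cycle divided by geometric area.

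This only establishes short-term behavior in saline, so check separately for shedding in your medium.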